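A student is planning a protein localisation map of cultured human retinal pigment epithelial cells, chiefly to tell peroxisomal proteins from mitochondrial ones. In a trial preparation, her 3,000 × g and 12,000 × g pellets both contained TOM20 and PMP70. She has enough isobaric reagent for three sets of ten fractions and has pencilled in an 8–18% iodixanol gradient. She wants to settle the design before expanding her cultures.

**1. What would a quick verdict from these blots get wrong?**

It would treat shared pellets as proof that the organelles cannot be distinguished. Mapping needs only reproducibly different distributions. It would also assume that the gradient must do better, although the two can band close together in 8–18% iodixanol. Sedimentation rate is proportional to diameter² × (particle density − medium density). Mitochondria span about 0.4–2.5 µm and peroxisomes about 0.4–0.8 µm, which probably explains why a fine series of spins can separate their profiles clearly.

**2. What should she do at the bench?**

She should lyse gently in isotonic sucrose without detergent and remove intact cells at 200 × g. She then collects nine pellets at rising force, ending near 120,000 × g, and saves the supernatant as fraction ten. This takes roughly a quarter of the cells a gradient would need, at some cost in overall resolution.

Because findings vary between laboratories and may not transfer to her line, she should first blot a pilot series for both markers. Any gradient needs the same test. Denser iodixanol after pelleting, for instance, works well for mouse liver, with peroxisomes banding below mitochondria. Once satisfied, she labels each replicate as one multiplex.

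**3. How will she know which assignments to believe?**

She normalises each profile to a sum of one and examines later principal components as well as early ones. For every compartment pair, she divides the mean Euclidean distance between marker sets by the mean within each set in turn, using all fractions. Ratios near one call for merging those classes before classification. The likeliest candidates are peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion, and she should also see whether endosomes follow peroxisomes. Finally, she checks cross-validated marker F1 scores. She can expect confident single locations for perhaps a little over a third of proteins.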